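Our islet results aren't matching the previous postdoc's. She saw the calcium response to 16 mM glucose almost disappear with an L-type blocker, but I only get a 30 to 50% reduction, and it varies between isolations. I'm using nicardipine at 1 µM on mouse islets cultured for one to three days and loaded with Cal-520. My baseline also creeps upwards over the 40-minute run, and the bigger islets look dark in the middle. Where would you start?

I'd start with islet health and the completeness of the block. Dark centres suggest hypoxic cores, and a creeping baseline can make a good block look partial. Mouse islet calcium responses depend heavily on L-type channels, so her result is plausible.

1. Pick healthier islets. Use smooth, translucent ones around 80 to 150 µm across, after overnight recovery and at a fixed culture age. Keep them sparse in shallow RPMI with 11 mM glucose and 10% serum. Propidium iodide will show whether the cores are dead. If small islets are also damaged, shorten the collagenase digestion.

2. Check the block. Find out her exact drug, concentration and timing, since dihydropyridines aren't always interchangeable. At 1 µM, nicardipine may act slowly in intact islets, and it sticks to plastic. Dilute it fresh in glass, protect it from light, and preincubate for 10 to 15 minutes. Match her BSA concentration too, because albumin binds the drug. Compare it with 10 µM nifedipine or 1 to 5 µM isradipine. Include a submicromolar dose too, since micromolar isradipine can also block T-type channels, though mouse beta cells have few.

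3. Measure the drift. Run 40 minutes in 3 mM glucose, imaging one dish normally and another only occasionally. If only the first creeps, reduce the illumination. If both do, suspect deteriorating islets, focus or temperature. Load Cal-520 at about 2 to 5 µM for 45 to 60 minutes, then allow 20 to 30 minutes in low glucose before recording.

4. Match her analysis. Peak and plateau measurements can give different answers, so reanalyse one of her recordings your way. I'd use the mean signal over ten minutes, corrected against time-matched controls.

The quickest test is to take small islets from one isolation and compare vehicle, nicardipine and nifedipine side by side. If both drugs work, islet selection was probably the problem. If only nifedipine works, suspect nicardipine dose or delivery, and try 3 and 10 µM. The lower dose might spare some Cav1.3, which is less dihydropyridine-sensitive than Cav1.2, although Cav1.2 carries most of the L-type current in mouse beta cells.

Finish each run with 250 µM diazoxide, still in 16 mM glucose. Any signal that remains is probably drift or damage. If diazoxide removes a residual response that survives both blockers, try 100 nM SNX-482 for an R-type contribution.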